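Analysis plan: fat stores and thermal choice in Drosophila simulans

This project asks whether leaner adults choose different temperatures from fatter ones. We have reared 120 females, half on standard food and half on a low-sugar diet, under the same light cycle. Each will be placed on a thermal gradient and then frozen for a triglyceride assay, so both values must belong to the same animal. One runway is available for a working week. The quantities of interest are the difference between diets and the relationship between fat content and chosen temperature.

Outcome. Preference will be defined as a single temperature reading at the fly's position three minutes after she enters the runway alone. Single flies generally settle by then, and waiting 10–20 minutes gives much the same value. No tracking is planned, because movement is not an outcome.

Rationale. Capacity equals window length divided by trial plus handling time. With two minutes of handling, a two-hour window holds 24 flies, so the project takes five afternoons. The customary group duration of 20–30 minutes would allow only three to five per window. Extending sessions to compensate would mix diet effects with the rise in preference across the light period.

Validation. The timing rests on limited work in wild-type laboratory flies and cannot be assumed for this species or diet. We will first compare 3, 10 and 20 minutes, starting with about a dozen spare females per duration, and watch for slow walkers trapped at the cold end. Trials will be lengthened only if drift matters against our smallest effect of interest, 1°C. We will also check for warmer choices late in the day, cooler choices in darkness and individual consistency across days.

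Collection. An aluminum runway, about 30 by 2.5 cm with Fluon-coated walls and ceiling, will equilibrate at 18–30°C for ten minutes. The room will be held near 25°C and 50–65% humidity with steady lighting. Infrared readings will be verified against a contact probe. During the same two mid-afternoon hours each day, we will alternate diets, introduce one female, leave her undisturbed for three minutes and take the reading. We will then retrieve her into a labeled tube and recheck the gradient.

Analysis. Each female contributes one value. We will estimate the diet difference with test day as a block, then regress preference on triglyceride content, adjusting for diet and day. Both estimates will carry confidence intervals.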